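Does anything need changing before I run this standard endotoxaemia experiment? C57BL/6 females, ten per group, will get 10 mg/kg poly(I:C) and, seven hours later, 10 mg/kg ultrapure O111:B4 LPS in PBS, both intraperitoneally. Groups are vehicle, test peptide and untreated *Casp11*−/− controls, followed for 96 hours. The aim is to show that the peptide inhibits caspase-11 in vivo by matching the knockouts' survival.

Your argument depends on a treatment resembling a knockout. A knockout shows that one component is necessary, but there may be other necessary components, and disabling any of them produces the same picture. With two switches wired in series, a dark lamp doesn't tell you which is open.

Your switches are caspase-11 and TLR4. At 10 mg/kg LPS, primed mice lacking either can survive. A peptide that only blocked TLR4 could match your controls perfectly and be published under the wrong target.

Although poly(I:C) supplies caspase-11 without TLR4 signalling, it doesn't by itself free lethality from TLR4. You need a challenge that primed *Tlr4*−/− mice can't withstand. Pilot your lot around 25 mg/kg in PBS in all three genotypes, since that threshold comes from one colony. Pick the lowest dose that reliably takes *Tlr4*−/− mice to humane endpoints, provided *Casp11*−/− mice still do better. Keep the 96 hours, because animals without TLR4 can take two days to succumb.

Expect just 20–30% of the caspase-11 knockouts to live, and don't ease the dose to improve that. Detecting 25% survival against none takes roughly 25–30 mice per group, so use the pilot's survival times to size a log-rank comparison. Finally, add peptide and vehicle arms in *Tlr4*−/− mice, where a real caspase-11 inhibitor should still protect.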